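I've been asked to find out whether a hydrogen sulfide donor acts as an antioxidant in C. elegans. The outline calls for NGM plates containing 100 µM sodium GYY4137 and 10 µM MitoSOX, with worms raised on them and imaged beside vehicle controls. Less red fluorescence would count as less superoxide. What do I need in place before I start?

Above all, I need to know that the dye still works on those plates. GYY4137 can quench MitoSOX on the agar at these concentrations, by chemistry that is still unknown. I could get nearly dark worms whether or not their superoxide had changed, and my vehicle controls wouldn't expose the problem because their dye never meets the donor.

So my first plates will have bacteria but no worms. I need four kinds: vehicle, donor, vehicle with dye, and donor with dye, all mixed and incubated as in the outline. I'll subtract each dye-free reading from its dyed counterpart and compare the two remainders. Should the dye control be too dim to judge, I'll oxidize both dye groups equally.

A smaller remainder with donor means interference. I would then try dosing, washing, and staining on donor-free plates. That might not be enough, since donor could carry over or its effect could fade, so it needs validating too. My fallback is an independent redox sensor, also validated with this donor.

I won't raise worms on the combined plates unless the worm-free comparison passes.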